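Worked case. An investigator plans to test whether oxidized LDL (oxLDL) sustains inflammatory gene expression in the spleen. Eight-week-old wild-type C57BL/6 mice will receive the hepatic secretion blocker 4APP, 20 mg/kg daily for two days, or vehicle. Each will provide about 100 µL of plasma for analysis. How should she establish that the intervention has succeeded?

The treatment controls how many particles circulate, but the exposure also depends on their condition. When number and condition shift in opposite directions, either measurement alone misrepresents the total.

In such mice, limited evidence shows LDL halving while oxidation per unit nearly doubles, through an unidentified mechanism. Cholesterol would announce success with oxLDL essentially intact, and steady gene expression would be misread as independence from it.

Success must therefore mean less oxLDL per mL. She should draw blood into EDTA and antioxidants, then probe equal plasma volumes for oxidized phospholipids (antibody E06) and apolipoprotein B, with native and oxidized LDL standards. As a cross-check, she should isolate LDL by gel filtration, pooling if necessary, and measure lipid hydroperoxides at equal protein concentrations. Multiplying this value by LDL concentration, both relative to vehicle, estimates the remaining exposure. A product near 1 calls for reducing oxidation itself as well.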